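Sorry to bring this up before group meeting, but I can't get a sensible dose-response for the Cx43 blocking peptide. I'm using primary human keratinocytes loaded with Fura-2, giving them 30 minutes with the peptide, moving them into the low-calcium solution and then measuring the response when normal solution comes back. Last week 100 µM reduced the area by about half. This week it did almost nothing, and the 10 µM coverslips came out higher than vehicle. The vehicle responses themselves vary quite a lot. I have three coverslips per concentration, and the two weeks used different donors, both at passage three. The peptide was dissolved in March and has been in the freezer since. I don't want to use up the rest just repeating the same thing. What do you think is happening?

Most likely, coverslip and donor variation is swamping the peptide's effect. With three coverslips and variable vehicle responses, 10 µM coming out high is probably noise, and last week's 50% is uncertain too. Donors differ in Cx43 expression, and store-operated entry also contributes to calcium add-back, so the blockable fraction may be small.

Next, check whether the peptide is present in the low-calcium and add-back solutions. If it's only in the preincubation, it may wash off just as the channels open, so include it throughout. Degradation is also possible, particularly if the March stock has been thawed repeatedly.

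Before using more, plot every coverslip's baseline-subtracted 340/380 trace and its area over the whole response. In keratinocytes, much of the area can come from a broad wave at two to three minutes, which too little starting calcium can abolish. Your primary cells may differ, but if vehicle traces show only a brief spike, compare your low-calcium solution with one containing 60 µM.

Then do a peptide-free run comparing vehicle with 100 µM carbenoxolone, keeping confluence, starting calcium and time in low calcium identical. Carbenoxolone isn't selective, but if it barely reduces the response, there is probably little hemichannel signal, and I'd switch to ethidium uptake.

If it does block, test only vehicle and 100 µM peptide on one donor, with about six coverslips each in alternating order. A small static bath will save peptide. If that fails, buy fresh peptide and freeze single-use aliquots. If it works, add a scrambled control and build the curve within each donor.

For group meeting, show the individual points and call it inconclusive so far.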